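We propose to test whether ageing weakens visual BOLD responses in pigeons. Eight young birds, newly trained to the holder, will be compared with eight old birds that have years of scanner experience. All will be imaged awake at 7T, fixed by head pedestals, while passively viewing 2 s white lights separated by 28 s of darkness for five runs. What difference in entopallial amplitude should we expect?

You may well find smaller responses in the old birds, whether or not age has any effect. Your groups differ in how familiar they are with an uneventful procedure. When only novelty keeps subjects alert, the most experienced are liable to drift off first, and a difference in state passes for a difference in physiology. Habituated pigeons do shut their eyes and doze, which probably shrinks the averaged signal, though the size of the loss is unknown. I suspect that your veterans would doze more, and that you would report their naps as decline.

Please replace passive viewing with rewarded viewing in both groups, a remedy supported so far by practical observation. Seek approval to withhold water overnight, with free access after scanning, and offer roughly 0.2 ml at the beak for 1 s within each light. No task is needed, and with the skull held rigidly and the lower jaw free, the added motion is negligible. The comparison then concerns light plus water, so restrict it to primary visual tissue, the entopallium, since reward also engages much else. Budget for a piezoelectric jaw sensor, and use its record to verify that both age groups keep drinking through the last run.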